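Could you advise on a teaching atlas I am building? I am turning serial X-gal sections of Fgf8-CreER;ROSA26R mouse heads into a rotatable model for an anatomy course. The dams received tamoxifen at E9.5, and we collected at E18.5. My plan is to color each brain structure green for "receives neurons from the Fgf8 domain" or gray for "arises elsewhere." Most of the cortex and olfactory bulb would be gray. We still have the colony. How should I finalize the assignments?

Coloring those structures gray would teach an origin that your sections cannot establish. An unstained neuron may belong to another lineage, descend from a progenitor that escaped recombination, or have failed to express the reporter.

1. Put your first effort into induction. ROSA26R can reveal most adult forebrain neurons given the right driver, and in your lineage, injecting at E9.5 instead of E8.5 can sharply reduce cortical and bulb staining. Compare both days, allowing for marking about 12 to 48 hours after injection. Confirm that Cre is active before those neurons are produced, and excise any neomycin cassette left in the driver.

2. Set up one cross to ROSA26R and another to Tau-lox-STOP-lox-mGFP-IRES-nLacZ. Some Fgf8-CreER and Fgf17-CreER descendants seem to escape ROSA26R detection even at your collection age, and nobody knows why. Labs report differing completeness, so see whether it happens in your colony. The observations are qualitative and supply no correction factor.

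3. Collect both at E18.5 after the same treatment, and align equivalent sections. A structure labeled only in the Tau cross is probably a ROSA26R false negative. Draw germinal zones from ROSA26R, as the neuronal reporter leaves them out.

4. Raise some Tau mice to roughly six weeks and add subtype antibodies. The fraction of reporter-positive cells carrying a marker tells students what the lineage makes. The fraction of marker-positive cells carrying the reporter tells them how much of that subtype you labeled. Your best-labeled subtype gives an approximate minimum for recombination efficiency.

5. Before adding a surprising territory, examine animals given no tamoxifen and locate Cre transcripts by in situ hybridization.

Finally, change the gray legend to "no contribution detected," followed by the driver, injection day and reporters. Some gray structures may truly receive nothing, but the model should claim only what was observed.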